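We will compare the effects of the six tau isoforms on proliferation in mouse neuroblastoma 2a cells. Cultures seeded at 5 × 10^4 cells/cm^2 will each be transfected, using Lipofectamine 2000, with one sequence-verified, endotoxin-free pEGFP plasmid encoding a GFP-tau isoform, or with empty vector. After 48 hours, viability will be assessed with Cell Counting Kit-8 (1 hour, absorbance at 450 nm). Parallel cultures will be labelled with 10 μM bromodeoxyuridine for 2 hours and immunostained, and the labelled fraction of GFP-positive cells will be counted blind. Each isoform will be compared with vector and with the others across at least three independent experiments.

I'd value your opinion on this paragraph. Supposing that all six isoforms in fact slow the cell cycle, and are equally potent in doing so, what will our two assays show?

A transfected cell spends its first hours taking up DNA and recovering, then accumulates GFP-tau and lives with it for roughly a day and a half. Its untransfected neighbours continue dividing. By 48 hours the culture will be dense, and exhausted medium could narrow the differences. However, these cells are only weakly contact inhibited, so fed cultures should still be cycling, which the vector labelling will confirm.

The dose of tau could differ between plasmids and imitate a difference in potency. Here the backbone is shared, the preparations are endotoxin-free, and the inserts differ by under 300 bases in roughly six kilobases. Large systematic differences in delivery are therefore unlikely. Counting only GFP-positive cells also removes transfection efficiency from the bromodeoxyuridine comparison. Expression would need to differ consistently and substantially to create a ranking, and GFP intensity offers a ready check.

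During the pulse, a cell is labelled if it spends any of those two hours in S phase. Stretching all phases proportionally would barely alter that chance, but a microtubule-binding protein is more likely to delay mitosis or a gap phase than replication itself. As a rough illustration, lengthening a 24-hour cycle to 32 hours with an unchanged eight-hour S phase lowers labelling from about 42% to 31%. The same slowing over 36 hours leaves about 23% fewer descendants. If half the cells are transfected, the whole well loses only about 11% of its metabolic signal.

The likeliest result is that all six isoforms lower the labelled fraction relative to vector by similar amounts, with no reproducible differences among them. Cell Counting Kit-8 should show a similarly uniform but smaller decrease, possibly too small to resolve if transfection is modest. The design is sound, although that absorbance reflects total metabolically active cells, so a decrease should not be read as evidence of cell death.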